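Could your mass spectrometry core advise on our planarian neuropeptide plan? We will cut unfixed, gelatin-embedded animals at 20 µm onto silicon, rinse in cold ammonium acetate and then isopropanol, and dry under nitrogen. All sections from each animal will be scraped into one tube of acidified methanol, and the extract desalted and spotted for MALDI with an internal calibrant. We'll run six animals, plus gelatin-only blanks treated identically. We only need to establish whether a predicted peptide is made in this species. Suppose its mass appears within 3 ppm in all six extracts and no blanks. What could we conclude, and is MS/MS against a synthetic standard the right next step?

Scraping every section from an animal into one tube discards location, but location is not needed to establish that a peptide is made. For the same reason, peptide movement during the rinses does not matter. The rinses could wash some peptide away, and desalting could lose a very hydrophilic one, which would make a negative result hard to interpret. In the outcome you describe, however, the signal has survived both steps. Unfixed tissue also avoids the crosslinks and mass shifts introduced by aldehydes.

Gelatin is an obvious source of stray peptides, and the silicon, solvents and matrix can contribute peaks of their own. Absence from identically treated blanks argues strongly against those sources acting alone. Internal calibration makes drift an unlikely explanation, and detection in six animals makes a sporadic contaminant unlikely. You could therefore conclude that the extracts reproducibly contain an animal-associated ion whose mass is consistent with the predicted peptide.

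That falls short of identification. A whole-animal extract contains many peptides, including breakdown fragments of abundant proteins and possibly of food. Different compositions can fall within 3 ppm, and rearrangements of the same residues have exactly the same mass. Such a molecule could appear in every animal and no blank, so more replicates would not settle the matter. Fragmentation would test the sequence itself, and a match to a distinctive sequence encoded by the planarian would also make a dietary origin implausible. Routine MS/MS will not distinguish leucine from isoleucine, but the predicted coding sequence supplies that assignment. Imaging or knockdown would address location or function, beyond your present aim.

Proceed with the extraction and, if the mass appears, with MS/MS against a synthetic standard bearing the predicted modifications, such as amidation. Matching fragment masses and relative intensities across most of the sequence would justify saying that the species makes the peptide, while a clear mismatch would leave the prediction unconfirmed.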